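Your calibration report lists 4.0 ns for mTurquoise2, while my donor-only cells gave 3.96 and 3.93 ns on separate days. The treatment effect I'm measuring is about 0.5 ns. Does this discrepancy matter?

No, it doesn't matter. Your values are only 0.04 and 0.07 ns below 4.0 ns, a difference of less than 2%, and both are normal for mTurquoise2 in cells. Temperature, the local refractive index, a fusion partner and the fitting method can each shift the lifetime by that much.

Your two days also agree to within 0.03 ns, so the treatment effect is roughly seventeen times that difference. Any constant offset cancels when you compare treated and untreated cells on the same instrument.

I'd carry on without recalibrating, and keep to three habits:

1. Use your own donor-only lifetime when calculating FRET efficiency, ideally from the same day, because it reflects your cells and optics.
2. Keep the temperature, acquisition settings and fitting model the same across conditions, and use the same kind of mean lifetime throughout. Amplitude-weighted and intensity-weighted means can differ considerably once FRET is present.
3. Give donor-only cells the treatment once, if you haven't already. An unchanged lifetime shows that the 0.5 ns shift isn't a direct effect on the donor.

If a future donor-only reading moves by more than about 0.1 to 0.2 ns, check the instrument response function, background and count rate before that session's experiments.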